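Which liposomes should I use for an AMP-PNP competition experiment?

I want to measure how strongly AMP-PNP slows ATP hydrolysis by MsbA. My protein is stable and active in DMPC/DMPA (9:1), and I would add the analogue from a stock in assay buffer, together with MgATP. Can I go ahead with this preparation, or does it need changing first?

Your preparation suits this experiment. The time to question lipids that support good activity is when the inhibitor is hydrophobic and its site is reached through the membrane. G907 is like that. A tenfold excess over MsbA reduces turnover in POPE/POPG, whereas your mixture requires roughly 300-fold for substantial inhibition. With such a compound, you would titrate in both before choosing a dose.

AMP-PNP, though, is a highly charged, water-soluble nucleotide. It binds the nucleotide-binding domains, which sit outside the bilayer, and it gets there just as ATP does. Any site that your added ATP can reach is open to the analogue as well, so a second reconstitution is unnecessary.

Measure initial rates across a range of AMP-PNP concentrations, including zero, at a fixed temperature. Keep magnesium in excess over total nucleotide and subtract protein-free blanks. Report the ATP concentration alongside your IC50, since the two nucleotides compete. Go ahead with the DMPC/DMPA liposomes you have.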